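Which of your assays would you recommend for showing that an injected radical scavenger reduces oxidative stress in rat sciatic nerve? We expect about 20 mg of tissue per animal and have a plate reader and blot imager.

With that equipment, I'd use protein carbonyls by DNPH-based ELISA as the main assay, backed by a western for 4-HNE adducts. Together they cover protein and lipid oxidation, which matters in myelin-rich nerve, and both need only micrograms of protein.

Rinse off blood and snap freeze immediately. Pulverize the nerve frozen, since it resists homogenization, then extract in about 200 µL of cold buffer with protease inhibitors, EDTA and BHT. Spin and avoid the floating fat. You should recover a few hundred micrograms of protein. Keep the carbonyl aliquot free of reducing agents, and check the kit's detergent limits. For 4-HNE, load about 20 µg and normalize the whole lane to a total protein stain. Use a rat-adsorbed secondary, because injured nerve accumulates IgG.

Nitrotyrosine is the better blot if your scavenger targets peroxynitrite. If a core offers LC-MS, F2-isoprostanes give stronger evidence of lipid peroxidation, though they may consume most of the sample. I'd skip TBARS and total antioxidant capacity, as the former is nonspecific and the latter may simply detect your drug.

Before committing study samples, confirm that a few injured and control nerves separate clearly, so you know there is an increase for the scavenger to prevent. If you use nitrotyrosine with a short-acting scavenger such as tempol, the signal may rebound by the next day. The timing in nerve is uncertain, so pilot collection about 30 minutes after injection, a few hours later and just before the next dose, with matched vehicle controls.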